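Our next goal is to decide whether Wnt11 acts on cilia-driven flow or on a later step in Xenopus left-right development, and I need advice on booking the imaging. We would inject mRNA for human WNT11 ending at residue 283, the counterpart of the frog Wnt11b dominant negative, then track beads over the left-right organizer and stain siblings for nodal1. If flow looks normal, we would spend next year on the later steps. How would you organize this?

Change the construct before you book the microscope. Normal flow tells you where Wnt11 acts only if Wnt11 was effectively blocked, and the 283-residue human protein is a weak blocker in frog embryos receiving mRNA. Cut back to 271, it approximately equals the frog reagent. Don't trim frog Wnt11b to match, since it performs better at its established 282.

Reclone human residues 1–271 without a tag or vector-derived tail. Prepare four groups: that construct, frog 282, full-length WNT11 and an injection control. Give each side about 7–8 nl at 70 ng/µl, aimed at dorsal mesoderm when there are 4–8 cells. Stay with mRNA, because as a plasmid the short human form reduces nodal1 less than the frog inhibitor does in these embryos.

From every imaged clutch, grow some siblings to stages 30–32 for pitx2c staining. Loss of this left-sided marker is the typical inhibitor defect, while expression on both sides is typical of excess Wnt11. Base next year's direction on flow in the clutches that show inhibition.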